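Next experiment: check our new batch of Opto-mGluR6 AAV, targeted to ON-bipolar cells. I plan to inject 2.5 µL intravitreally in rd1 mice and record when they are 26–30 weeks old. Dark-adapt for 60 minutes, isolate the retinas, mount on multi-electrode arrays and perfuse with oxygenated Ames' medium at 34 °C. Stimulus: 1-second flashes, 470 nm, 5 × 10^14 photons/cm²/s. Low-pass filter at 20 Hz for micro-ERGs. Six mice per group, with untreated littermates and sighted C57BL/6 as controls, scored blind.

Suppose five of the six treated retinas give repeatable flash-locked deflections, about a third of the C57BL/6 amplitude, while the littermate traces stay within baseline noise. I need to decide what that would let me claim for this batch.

The micro-ERG reports slow, summed retinal currents, including those from ON-bipolar cells, so a flash-locked deflection needs something upstream or within those cells to sense light. Could surviving photoreceptors be doing that? In rd1 mice, rods are essentially gone by about a month, and the few cones left at 26–30 weeks lack normal outer segments. They should not produce anything near a third of a sighted response. The untreated littermates also share the same age and degeneration, and they stay within noise under the same flash. Residual photoreception therefore does not explain responses in five of six treated retinas. Melanopsin responses are slow and would also be present in both groups.

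The one silent retina would fit a poor injection or preparation.

I can claim that this batch is functionally active, restoring light responses in blind rd1 retinas consistent with ON-bipolar activation, in five of six retinas and at about a third of sighted amplitude for this stimulus.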